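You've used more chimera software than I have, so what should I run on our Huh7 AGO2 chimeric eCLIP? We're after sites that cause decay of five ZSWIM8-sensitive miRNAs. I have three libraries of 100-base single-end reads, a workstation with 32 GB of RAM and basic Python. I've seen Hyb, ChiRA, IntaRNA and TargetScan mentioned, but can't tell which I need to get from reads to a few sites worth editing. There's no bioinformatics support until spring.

Run ChiRA to find the chimeras, then IntaRNA to examine their pairing. ChiRA's BWA-MEM option should fit in 32 GB with a transcriptome reference, and Galaxy Europe hosts it if installation is troublesome. Hyb is a reasonable fallback, while TargetScan is only useful here for checking conservation.

Check your protocol's UMI layout, trim adapters with cutadapt, and deduplicate using the UMIs. Give ChiRA a split reference of mature human miRNAs and GENCODE transcripts, including lncRNAs. Try a million reads first, expecting plenty of miR-122 chimeras in Huh7.

For your five miRNAs, keep UTR and noncoding RNA sites, ideally seen in at least two libraries, extend them by 25 bases each way, and fold against the full miRNA. Require a perfect seed match, at most seven consecutive central mismatches, six or more consecutive pairs in the miRNA's last 13 nucleotides, and positive vertebrate phyloP (from UCSC) for both paired segments. Rank by binding energy of the miRNA's 3′ region alone using RNAhybrid, most negative first, because that pairing usually drives decay and triggers can yield few chimeras. This may not hold everywhere, so check that CYRANO ranks highly if you have miR-7 chimeras. If nothing passes, scan expressed transcripts using the same rules, then relax them.

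Edit the best two or three sites per miRNA. A real hit raises the mature miRNA without changing its passenger strand or primary transcript, and has no further effect without ZSWIM8.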